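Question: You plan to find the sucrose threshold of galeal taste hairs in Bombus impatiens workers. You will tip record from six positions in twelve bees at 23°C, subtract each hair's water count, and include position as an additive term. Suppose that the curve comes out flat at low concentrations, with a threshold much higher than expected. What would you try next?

Model answer: Every value rests on one blank, which is assumed to contribute equally to every measurement. When a blank has activity that the test samples lack, the difference misstates the treatment, and replication only makes the error more precise. In brain pharmacology, a decayed nitric oxide donor looks like an ideal negative control, yet can nearly abolish receptor responses, probably through its breakdown products.

Water may be such a blank. In Bombus terrestris, A-type hairs 4–6 from the tip fire more to water than hairs 1–3, and nonstimulating sugars silence this firing above about 10 mM. If sucrose replaces water spikes with sugar spikes, the count barely rises, and a responsive hair looks insensitive.

In B. terrestris, thresholds should therefore come from hairs 1–3. The water spikes can't be sorted from the main sugar neuron's, and neither subtraction nor an additive term removes a background that varies with concentration. For B. impatiens this is only a suspicion, so I would map all six positions with water, then run a lactose series, leaving three minutes between contacts. Firing that falls as lactose rises would support it. I would choose the quietest positions from that pilot alone, and record sucrose responses from those same hairs in every new bee.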